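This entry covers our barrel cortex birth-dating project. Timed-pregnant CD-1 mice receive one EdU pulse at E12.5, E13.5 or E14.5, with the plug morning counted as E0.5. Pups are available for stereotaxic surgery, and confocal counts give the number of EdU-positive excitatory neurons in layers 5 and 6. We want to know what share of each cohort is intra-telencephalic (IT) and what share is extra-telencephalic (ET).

Immature IT neurons broadly extend callosal axons, while traced ET neurons almost never do.

1. Identify IT cells by callosal uptake. Small capsule or peduncle injections favor E13.5 births and miss non-callosal E12.5 neurons, so assigning IT by exclusion can reverse the birth sequence.
2. Operate at P5, because pruning later removes roughly two-thirds of layer 6 labeling.
3. Target the tract 1.0 and 1.4 mm behind bregma, 0.5 mm lateral, since cortical deposits miss axons. Check confinement after two hours in pilots.
4. To saturate it, deliver about 460 nl of 0.5% fluorescent cholera toxin B per site, across depths of 1.05–1.35 mm, at up to 9 nl per second.
5. Image contralaterally at P10. Discard brains unless most upper-layer neurons are labeled, because underfilling exaggerates ET numbers.
6. Divide traced EdU-positive neurons by all EdU-positive excitatory neurons to obtain each layer's IT share per cohort.
7. Record negatives as presumptive ET, since deep-layer completeness is uncertain. Test cells missed by both tracing routes for TLE4 and list them separately.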